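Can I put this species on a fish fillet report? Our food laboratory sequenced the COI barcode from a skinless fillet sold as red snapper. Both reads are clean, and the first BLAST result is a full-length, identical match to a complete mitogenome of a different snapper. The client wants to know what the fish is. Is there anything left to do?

Yes, check that mitogenome before you accuse the supplier. You have shown that your fillet shares a barcode with it, but its name could be wrong. Neither its length nor a stricter identity cutoff protects you.

Start with the snappers and substitutes that could plausibly be in this supply chain, searching under their synonyms too. Does each have COI records? If the true species lacks a correctly named entry, a mislabelled one can win unopposed.

Download several sequences per candidate, ideally from museum vouchers identified by different people. Align only the stretch you sequenced, including that stretch of the mitogenome, and run a bootstrapped maximum-likelihood tree. Now look at where your hit sits. If it falls among verified fish of the same name, apart from the alternatives, its label is supported. If your fillet matches it while all its namesakes are distant, distrust it.

A fillet offers little morphology, so confirm with another marker, such as cytochrome b, using different reference specimens. If candidates are missing or share barcodes, report only the genus or species group.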